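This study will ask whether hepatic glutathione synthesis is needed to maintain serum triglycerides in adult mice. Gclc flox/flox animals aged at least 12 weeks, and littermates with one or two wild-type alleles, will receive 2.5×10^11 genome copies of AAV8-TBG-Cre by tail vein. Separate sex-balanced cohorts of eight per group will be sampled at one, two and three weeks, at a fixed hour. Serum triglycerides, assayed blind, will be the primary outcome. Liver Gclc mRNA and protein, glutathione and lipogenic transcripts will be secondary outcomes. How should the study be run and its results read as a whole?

Let's imagine that triglycerides fall, liver Gclc and glutathione disappear on schedule, and our conclusion is still wrong. What could we have missed? One candidate is deletion in another organ, which liver measurements cannot reveal. To mislead us, it would have to affect enough intestine, fat or muscle to alter lipid handling. But AAV8 strongly favours mouse liver, and the TBG promoter further restricts Cre to hepatocytes. At this standard dose we expect nearly complete hepatocyte deletion and very little elsewhere, so that explanation is unlikely. Giving the littermates the same vector also covers the effects of capsid and Cre.

Next, we might be seeing sick animals that eat less or have failing livers. Severe, prolonged glutathione depletion can injure hepatocytes, so this deserves more weight, especially at three weeks. However, adult liver has thioredoxin-based backup, and injury or anorexia would need to be substantial and to arrive as early as the lipid change to explain it. Our time course helps separate these events, and body weight, food intake, ALT and histology from the same animals would help us interpret it. Neither concern calls for a redesign.

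So we run the study as planned, keep feeding status consistent at the fixed sampling hour, and compare genotypes within each time point. We confirm loss of Gclc protein and glutathione, allowing for both to lag behind the mRNA and for some residual signal from other liver cells. If triglycerides fall with or after glutathione depletion in otherwise well mice, we conclude that hepatocyte glutathione synthesis is needed to maintain them. Lower lipogenic transcripts would support reduced lipid synthesis as the route, without proving it. A fall seen only alongside overt injury would be less specific, while unchanged triglycerides despite deep depletion would argue against a requirement over these three weeks.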